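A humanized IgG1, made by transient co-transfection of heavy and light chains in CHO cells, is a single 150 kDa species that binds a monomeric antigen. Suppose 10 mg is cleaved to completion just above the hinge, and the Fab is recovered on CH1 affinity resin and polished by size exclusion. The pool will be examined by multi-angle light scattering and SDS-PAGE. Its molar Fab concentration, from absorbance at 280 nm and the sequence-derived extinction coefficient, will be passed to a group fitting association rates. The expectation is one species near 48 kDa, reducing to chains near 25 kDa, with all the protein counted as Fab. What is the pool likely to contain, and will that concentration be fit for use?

For this concentration to be usable, I need the absorbing protein to be Fab, with one working site per molecule and the right extinction coefficient.

Identity looks weakest, because the planned checks are poor at establishing it. Fc and light-chain dimers both have masses near that of Fab and reduce to chains of roughly 25 kDa, so either could survive size exclusion and look much as expected. I need the preparation itself to exclude them.

Co-transfection can produce surplus light chain, secreted as dimers. But the starting material is a single 150 kDa species, and light-chain dimers have no CH1 with which to bind the resin. Fc also lacks CH1 and should flow through with the protease. Intact IgG and F(ab')2 would bind, but complete cleavage above the hinge leaves neither, and size exclusion would separate any traces, along with aggregates.

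Does each Fab then represent one site? With only one heavy and one light chain expressed, there is no alternative partner to create a mispaired arm. The parent binds antigen, and the cut is far from the variable domains. The active fraction is unmeasured, but nothing here points to a substantial inactive population. A monovalent Fab binding a monomeric antigen also removes avidity.

That leaves the conversion from absorbance. A coefficient calculated from the Fab sequence is typically good to about 5%. With Fab in excess, the observed rate depends on the association constant multiplied by concentration, so I would expect a similarly small error in the fitted constant.

I therefore expect essentially pure, monomeric Fab near 48 kDa, amounting to about 6.4 mg before handling losses. Its concentration should be fit for the association-rate analysis, and I would pass it on as planned.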